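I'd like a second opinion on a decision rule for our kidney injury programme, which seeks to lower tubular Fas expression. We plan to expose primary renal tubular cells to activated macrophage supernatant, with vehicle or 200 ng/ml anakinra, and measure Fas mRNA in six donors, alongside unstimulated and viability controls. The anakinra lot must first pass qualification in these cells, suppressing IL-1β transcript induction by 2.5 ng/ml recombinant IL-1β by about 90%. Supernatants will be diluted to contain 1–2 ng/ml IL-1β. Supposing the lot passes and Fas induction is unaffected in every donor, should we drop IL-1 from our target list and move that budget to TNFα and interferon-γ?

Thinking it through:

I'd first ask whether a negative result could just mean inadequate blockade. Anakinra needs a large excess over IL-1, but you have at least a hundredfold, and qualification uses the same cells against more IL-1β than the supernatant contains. Yet a passing lot leaves a tenth of the marker response, and your supernatant carries nearly as much IL-1β as that challenge. What would the leftover signal do to Fas? If Fas saturates at a much lower dose than the marker, it could stay fully induced in all six donors even with IL-1 as its main driver. You would then defund the target you were looking for.

That much follows from the design. From limited experimental evidence rather than deduction, tens of picograms per millilitre can nearly maximise Fas in these cells. Whether more anakinra would block it remains untested.

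I wouldn't drop IL-1 on this rule. Titrate IL-1β downward until Fas returns to baseline, to see how little signal you can afford to leave. Then raise anakinra against the 2.5 ng/ml challenge until Fas itself stays near baseline, with viability intact. Test the supernatants at that dose, and count an unchanged Fas response against IL-1 only if that control works alongside.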